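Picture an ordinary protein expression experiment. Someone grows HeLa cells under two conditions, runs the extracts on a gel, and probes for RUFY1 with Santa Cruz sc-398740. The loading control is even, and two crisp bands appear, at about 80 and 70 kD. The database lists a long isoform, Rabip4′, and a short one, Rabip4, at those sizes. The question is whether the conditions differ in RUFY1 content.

The catalog number is what would catch an experienced eye. RUFY1 really has two isoforms, but when you knock it down in HeLa and probe with this particular reagent, only the top band dims. The bottom band is a cross-reaction at a very convincing size.

Why not include it anyway? Imagine each band contributes ten units. Halve the real protein and the sum goes from twenty to fifteen, so you announce a 25% decrease when the truth is 50%.

Instead, integrate just the 80 kD band and subtract background taken away from the 70 kD band. Correct each lane for loading, then divide by the blot's control average. In your legend, write "long-isoform RUFY1" and avoid the word "total".

Be careful how far you carry this. It rests on sparse evidence in a single cell line, and it does not prove the short isoform absent. With new cells or a new lot, deplete all isoforms and see what fades. If another antibody loses both bands, you may add them for that antibody.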